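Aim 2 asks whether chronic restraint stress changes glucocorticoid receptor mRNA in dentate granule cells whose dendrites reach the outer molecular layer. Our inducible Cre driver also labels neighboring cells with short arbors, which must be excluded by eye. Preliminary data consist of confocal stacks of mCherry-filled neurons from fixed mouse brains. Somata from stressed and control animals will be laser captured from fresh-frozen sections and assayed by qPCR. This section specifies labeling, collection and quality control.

The conventional choice would be to keep cytosolic mCherry, but its signal disappears within seconds to minutes when unfixed sections thaw and air-dry, apparently escaping through damaged membranes. Our fixed images cannot predict this. Farnesylated GFP is also lost, and a nuclear label would not show arbor length.

**Labeling.** We will therefore use Cre-dependent eNpHR3.0-YFP. Direct fusion to a multipass transmembrane protein keeps the fluorophore visible in somata and dendrites through drying and solvents. Everything else depends on this choice, so we will verify that no 2A or IRES separates pump and fluorophore. We will label about 10% of cells so that arbors do not merge.

**Pilot.** Because support for retention is qualitative, we will run the entire unfixed procedure on our own glass slides and microscope, adjusting density until single cells are recognizable.

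**Collection.**
1. We will cut 10–12 µm sections and air-dry them for five minutes.
2. Immediately before capture, slides will pass through 75%, 95% and 100% ethanol for 30 seconds each, then xylene for one minute.
3. We will classify cells by their dendrites at about 40× and capture somata before they bleach.
4. Each batch will be lysed within about an hour, and each sample's lysates will share one extraction column.
5. We will collect 100–300 somata per sample, expecting roughly 2–3 pg of RNA each, and amplify with a low-input kit before qPCR.

**Quality control.** Reporter mRNA will be compared with that in separately captured unlabeled neighbors. About tenfold enrichment is realistic, with some contamination from overlapping somata. Cell-type markers will confirm identity. RNA integrity will be measured on a separate pool of several thousand cells.

**Interpretation.** The anchor is a functional pump that could affect transcripts, so both groups will receive it. Separation of closely related subtypes by this approach is untested, and any such claim will require marker support.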